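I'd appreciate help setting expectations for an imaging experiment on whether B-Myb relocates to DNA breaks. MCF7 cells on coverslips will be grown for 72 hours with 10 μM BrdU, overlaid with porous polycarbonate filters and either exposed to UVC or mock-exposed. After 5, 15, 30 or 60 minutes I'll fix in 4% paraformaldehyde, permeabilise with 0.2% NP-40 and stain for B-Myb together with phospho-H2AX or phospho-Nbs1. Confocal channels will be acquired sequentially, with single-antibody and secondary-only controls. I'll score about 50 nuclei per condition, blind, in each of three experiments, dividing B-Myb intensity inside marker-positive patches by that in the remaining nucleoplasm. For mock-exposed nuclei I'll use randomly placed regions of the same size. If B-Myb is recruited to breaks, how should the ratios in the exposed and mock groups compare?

Polycarbonate blocks UVC except at the pores, and BrdU sensitises DNA so that the exposed spots acquire strand breaks, including double-strand breaks. Phospho-H2AX or phospho-Nbs1 then outlines those spots, while the shielded nucleoplasm provides an internal reference.

Could three days of BrdU itself make B-Myb accumulate? It is present in the mock cells and throughout the shielded parts of each nucleus, so it has no way of producing enrichment specifically beneath the pores. Losing the signal without BrdU wouldn't imply an artefact either, since UVC alone mainly makes photoproducts and far fewer breaks.

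If B-Myb is recruited, **exposed nuclei should give ratios above 1, while mock nuclei should centre on 1**. The increase may be modest, because unbound B-Myb contributes to both measurements. Expect it with either marker, probably emerging within roughly 5 to 30 minutes, although the peak time and persistence depend on B-Myb's kinetics. Compare exposed with mock at each time point, using the three experiment means as your replicates.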